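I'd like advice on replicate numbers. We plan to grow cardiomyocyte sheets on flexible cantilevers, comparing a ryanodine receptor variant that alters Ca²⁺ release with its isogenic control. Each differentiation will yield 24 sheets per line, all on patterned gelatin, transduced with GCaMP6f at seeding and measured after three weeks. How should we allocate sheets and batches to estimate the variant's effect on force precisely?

Before counting, notice that all your samples will mature with a probe attached to part of the process being compared. If it alters that process, replication just sharpens a biased estimate. People imaging p53 aggregation face this: too much thioflavin T, their detection dye, holds aggregation back, possibly by binding the protein as it assembles.

Your equivalent is three weeks of GCaMP6f binding Ca²⁺. In phospholamban-mutant tissues, that sensor can partly treat the disease, probably by buffering, so that mutants gain force while controls lose a little. Whether your variant responds similarly is unknown, but you risk a very precise underestimate.

Spend the sheets on making the sensor an experimental factor. For each line and batch, assign eight to no vector, eight to empty vector and eight to GCaMP6f, matching vector doses, pacing and bath Ca²⁺. Estimate the variant's effect from the no-vector sheets, and use their variation over the first few batches to decide how many more you need. Analyse log force with batch included, and examine the genotype-by-vector interaction. Pool the arms only if its confidence interval excludes any distortion large enough to matter.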